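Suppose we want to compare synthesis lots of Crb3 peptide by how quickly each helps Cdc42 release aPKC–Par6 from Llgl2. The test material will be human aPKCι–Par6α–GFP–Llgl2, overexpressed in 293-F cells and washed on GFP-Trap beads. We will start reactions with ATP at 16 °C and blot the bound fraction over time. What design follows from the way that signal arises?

Let B be the fraction released by ATP alone at a given time, and R the fraction released with regulators added. Since R cannot exceed 1, the visible effect, R − B, cannot exceed 1 − B. For washed complex, B reaches roughly 0.8 within minutes, leaving only 0.2 for distinguishing lots.

We must therefore lower B. Mg-ADP preloading makes it small, probably by restoring a slow ADP release step, while R still approaches 1 in about 15 minutes. So preload with 10 µM ADP in 10 mM MgCl2, add regulators and 100 µM ATP, and compare dissociation curves against an ATP-only control.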